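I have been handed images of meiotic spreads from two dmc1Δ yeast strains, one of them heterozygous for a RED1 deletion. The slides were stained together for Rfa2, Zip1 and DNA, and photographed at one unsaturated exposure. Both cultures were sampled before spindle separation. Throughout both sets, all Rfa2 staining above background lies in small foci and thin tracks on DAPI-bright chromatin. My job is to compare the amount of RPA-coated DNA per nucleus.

Can I simply add up the Rfa2 signal? That depends on whether it all comes from the chromosomes. Totals go wrong when spreads contain large RPA clumps in DAPI-poor areas. Those appear even when breaks cannot be resected, and lowering Red1 can make them more frequent, so the heterozygote made me pause.

Here, though, the staining in both strains is confined to foci and tracks on chromatin. A clump mask would have nothing to remove, and the ordinary sum will do.

I will code the filenames, select Zip1-positive nuclei and outline each spread. From each summed intensity I will subtract the outlined area multiplied by the nearby background per pixel. Then I will plot the values for individual nuclei and compare the strains, treating independent cultures as the replicates.

I will report the result as relative RPA signal per nucleus. It reflects both how many resected ends are present and how much RPA each carries, which suits the question I was asked about overall amount.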